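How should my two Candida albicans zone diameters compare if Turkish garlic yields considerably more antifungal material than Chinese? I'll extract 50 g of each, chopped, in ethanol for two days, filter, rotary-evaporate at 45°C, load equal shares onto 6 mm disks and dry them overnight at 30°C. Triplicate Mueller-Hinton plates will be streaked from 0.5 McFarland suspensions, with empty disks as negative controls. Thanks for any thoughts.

Disk diffusion was developed for pure antibiotics, and it relies on the active compound surviving on a dry disk and then spreading through watery agar. Garlic meets those needs reasonably well. Chopping generates allicin, which is small and diffuses readily. Some will be lost during extraction, evaporation and drying, but your temperatures are mild, Candida is quite sensitive, and some breakdown products, such as ajoene, are also antifungal. With the same chopping and standing time, those losses should shrink both zones without reversing their order. Loading equal shares of each extract also preserves the difference in yield from your 50 g.

Empty disks don't control for residual ethanol, but a substantial amount would have to remain to produce a zone. After rotary evaporation and a night at 30°C on a small paper disk, essentially none will, so it is not a credible source of inhibition here.

You should see a larger zone around the Turkish disks than the Chinese ones, with growth right up to the empty 6 mm disks. Expect the diameters to differ proportionally less than the yields, because zone size rises roughly with the logarithm of the dose. A doubling of active material might add only a few millimetres.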